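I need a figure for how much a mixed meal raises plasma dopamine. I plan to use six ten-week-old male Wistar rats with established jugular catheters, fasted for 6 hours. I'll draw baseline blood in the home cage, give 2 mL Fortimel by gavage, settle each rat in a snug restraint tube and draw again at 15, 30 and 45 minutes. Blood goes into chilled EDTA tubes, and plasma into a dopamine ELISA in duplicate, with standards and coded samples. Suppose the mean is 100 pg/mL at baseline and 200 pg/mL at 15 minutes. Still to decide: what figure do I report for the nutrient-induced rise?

The arithmetic gives a rise of 100 pg/mL, but the two samples differ in more than feeding. Baseline comes from an undisturbed rat in its home cage, whereas the 15-minute sample follows gavage and confinement. The restraint tube holds the animal still, but it is also a standard stressor. It activates sympathetic nerves and the adrenal medulla within minutes, releasing dopamine along with noradrenaline and adrenaline. Gavage adds handling and gastric distension. These steps would need to contribute only 50 pg/mL to explain half the rise, and they could plausibly explain all of it. The established catheter avoids needle stress but does nothing to prevent this response.

The meal itself supplies tyrosine and could increase dopamine production in the gut, so a real nutrient effect is possible. However, much of that dopamine circulates as the sulfate, which an assay for free dopamine would not count. The later samples cannot separate the causes, because a meal response and a stress response could both peak and then fade.

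Collection and measurement are smaller concerns. Chilling and EDTA slow dopamine oxidation, and with prompt separation and freezing, any remaining loss should be similar across samples. Catheter lock solution can dilute the blood, but withdrawing the dead volume first prevents that. Neither is likely to produce a doubling.

No nutrient-induced figure can be reported from this design. The supposed result is a 100 pg/mL, or twofold, rise after gavage, Fortimel and restraint combined. To isolate the nutrients, sample freely moving rats in the home cage through a catheter extension, habituate them to gavage, and give each rat Fortimel and 2 mL of water on separate days in balanced order, allowing recovery from blood loss. Report the change from baseline after Fortimel minus the change after water at each time. That difference may be well below 100 pg/mL.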